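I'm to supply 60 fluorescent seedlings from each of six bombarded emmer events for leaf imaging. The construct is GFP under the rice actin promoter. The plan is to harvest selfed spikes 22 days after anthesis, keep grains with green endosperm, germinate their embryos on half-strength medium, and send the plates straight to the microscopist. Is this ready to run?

I would be choosing by one tissue and promising expression in another. Tissues that inherit the same gene needn't both express it, so a sort like this can pass individuals that lack the very thing wanted.

Here I look at endosperm, while the microscopist needs leaves, which come from the embryo. In this wheat the mismatch mostly runs one way, with green endosperm beside a dark embryo, possibly through silencing or the endosperm's different gene dosage. My plates would hold fewer usable plants than their labels claimed.

So it isn't ready. Even with this constitutive promoter, endosperm overpredicts expressing seedlings by about a tenth overall, and an occasional event gives none. Neither spare grains nor a tidy 3:1 endosperm ratio would protect me from that.

I'll first germinate a sample from every event, including grains with dark endosperm, and record both tissues grain by grain. Dividing 60 by the fraction of green endosperms that give green seedlings tells me roughly how many to plate. All six events stay until then, and I'll check the seedlings themselves before any plate leaves.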